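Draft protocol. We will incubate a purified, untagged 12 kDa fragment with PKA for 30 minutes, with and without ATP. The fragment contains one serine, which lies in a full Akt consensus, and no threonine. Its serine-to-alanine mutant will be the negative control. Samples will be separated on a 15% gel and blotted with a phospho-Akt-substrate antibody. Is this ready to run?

Comments. The control assumes that a textbook match accounts for the whole signal. Such assumptions fail when weaker matches also count but have been dismissed unexamined. This antibody, for instance, can recognise PKA sites lacking the −5 arginine, so a protein with several phosphorylated basic sites can keep its band after the consensus serine is removed.

That requires a second residue to carry phosphate. PKA modifies serine and threonine, and your mutant has neither. One substitution is therefore enough, and the draft can stand.

1. Prepare equal amounts of wild type and mutant, each with and without ATP.
2. Incubate for 30 minutes and blot all four reactions together.
3. Read the 12 kDa band, expecting an ATP-dependent signal only from wild type.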